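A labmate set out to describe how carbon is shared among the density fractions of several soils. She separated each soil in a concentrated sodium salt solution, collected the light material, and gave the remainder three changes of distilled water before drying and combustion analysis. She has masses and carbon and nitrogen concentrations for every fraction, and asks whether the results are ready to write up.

They are not ready, because the heavy fractions probably read low. Fresh water releases organic matter from sodium-loaded soil, and three changes may carry off around a tenth of the soil's carbon, with the amount varying between soils.

She should verify that the reagent is essentially free of C and N, separate fresh portions, and dry the drained heavy fractions without any rinse. Each pool is then its measured concentration times its dry mass, salt included, divided by the initial dry soil mass. Leftover salt lowers the concentration and raises the mass in compensating proportions.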